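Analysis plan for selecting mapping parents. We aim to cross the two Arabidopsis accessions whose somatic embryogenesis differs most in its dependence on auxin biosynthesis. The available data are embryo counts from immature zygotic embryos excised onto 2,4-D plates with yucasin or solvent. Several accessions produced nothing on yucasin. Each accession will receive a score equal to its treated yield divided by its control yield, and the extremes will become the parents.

Calculate the scores only from cultures that spent their first day without yucasin. Freshly excised embryos can all die on this inhibitor, so the existing zeros may reflect death. A cross based on them could map tolerance of early drug exposure instead of the intended trait. Dividing by the solvent yield does not correct for deaths confined to the treated plates.

We will therefore classify the current counts as inconclusive and reculture each accession. All explants will start on B5 with 2% sucrose and 4.5 µM 2,4-D. On day 1, all will be moved to that medium with 50, 100 or 150 µM yucasin or solvent alone, at 0.1% DMSO throughout. They will go onto hormone-free medium on day 14 and be counted on day 21.

Survival, growth and yield will be tabulated separately. Parents will be ranked at a common dose that lowers yield while leaving explants alive. Because the evidence for early death comes from a single laboratory, we will verify survival in every accession before accepting its score.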